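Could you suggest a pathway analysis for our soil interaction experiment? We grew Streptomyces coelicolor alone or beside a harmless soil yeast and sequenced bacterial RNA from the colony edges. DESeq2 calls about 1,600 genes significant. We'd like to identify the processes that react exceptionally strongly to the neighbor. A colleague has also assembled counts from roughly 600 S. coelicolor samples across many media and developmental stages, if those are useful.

Your colleague's collection is the key resource, because it reveals each gene's transcriptional plasticity (TP), or how widely it ordinarily varies. Plain fold-change enrichment rewards wide-ranging genes and overlooks tightly controlled ones. DESeq2's shrinkage addresses only replicate noise.

1. Normalize the collection, remove short or poorly detected genes and sparse samples, and calculate log2(RPKM + 1).
2. Model per-gene standard deviation against mean with locally linear LOESS at span 0.7. TP is the residual plus the mean fitted deviation.
3. Among your significant genes, look for a positive Spearman correlation between TP and absolute log2 fold change (|LFC|). Without one, keep the ordinary ranking.
4. Otherwise, model log10|LFC| against log10(TP) at span 0.5, once for increases and once for decreases.
5. Run preranked enrichment on sign(LFC) × (10^e + 10^m), where e is the gene's residual and m is its curve's mean fitted value.

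Revisit the span if score magnitudes still follow TP. Pathway-level support for this approach comes from just one species, so show LFC and Wald results alongside it and test newly enriched processes with another assay.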